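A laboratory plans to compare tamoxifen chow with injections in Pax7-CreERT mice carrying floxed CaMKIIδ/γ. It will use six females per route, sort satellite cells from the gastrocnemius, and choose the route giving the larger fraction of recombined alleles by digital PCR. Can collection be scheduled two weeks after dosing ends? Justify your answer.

**Model answer.** Sampling follows soon after a genetic switch is thrown, and things nominally off often retain activity. Plant cells with an uninduced hormone-producing gene, for example, can express enough to change their growth.

CaMKII can apparently linger in quiescent satellite cells for three months after deletion. That could mask a repair defect, which is why a regeneration test calls for a first injury, full recovery, confirmed protein loss and a second injury.

Such masking requires a readout that depends on the protein. This laboratory is counting DNA molecules, and an excised allele scores the same however much kinase surrounds it. Collect uninjured muscle at two weeks and compare the recombined fractions as planned.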